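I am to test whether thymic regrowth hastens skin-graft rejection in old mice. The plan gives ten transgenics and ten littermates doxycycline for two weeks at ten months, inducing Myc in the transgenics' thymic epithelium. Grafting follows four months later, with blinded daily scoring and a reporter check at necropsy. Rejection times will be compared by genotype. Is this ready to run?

I notice that my question concerns a consequence of treatment, while my comparison lumps together everything treated. If only part of a mixture changes as expected, the rest can bury that change. Brain staining has this trouble in one dementia, where an antibody that sees both mature and immature forms of an enzyme can miss the loss of the mature one.

Genotype would be my undiscriminating antibody, counting mice with and without regrowth alike. The evidence is thin, but only about a third of induced mice regrow, for no known reason. I would have three or four informative animals, and might wrongly decide that regrowth doesn't affect rejection. The reporter wouldn't warn me, because nonresponders express it equally well.

I'll therefore ask for at least three times as many transgenics, preferably 38 to be reasonably sure of ten responders. Using separate ungrafted mice, I'll calibrate ultrasound volume against thymic cellularity, with 1.5 times the aged-control cell count as a starting cutoff. Shortly before grafting, I'll scan every mouse and fix its group. Then I'll compare enlarged transgenics with unenlarged transgenics and with littermates, reporting the response fraction and pooled result alongside.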